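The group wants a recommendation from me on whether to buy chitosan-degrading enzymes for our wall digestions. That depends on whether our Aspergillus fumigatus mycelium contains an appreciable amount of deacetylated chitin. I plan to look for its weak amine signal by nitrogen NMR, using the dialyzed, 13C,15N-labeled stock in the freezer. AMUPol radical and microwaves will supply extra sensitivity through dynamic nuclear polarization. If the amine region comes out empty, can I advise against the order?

An empty region only counts if I had the sensitivity to see something there. With this frozen and dialyzed A. fumigatus material, mixing in the radical produces no boost, even with extra time. Grinding it in produces a boost of around thirty. A soaked sample could therefore lead me to dismiss a component that is really present.

I'll grind 5 mg for 10–15 minutes with 50 µL of freshly made 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). I'll pack 3 mg, still moist, in a 3.2 mm sapphire rotor and measure near 105 K at 8 kHz spinning.

Before turning to nitrogen, I'll collect matching carbon cross-polarization spectra with and without microwaves. Their intensity ratio at 99–105 ppm gives the wall's gain free of glycerol. If it is poor, I'll test the stock and microwaves on a standard before interpreting anything.

I'll advise against the order only if a well-enhanced, ground sample shows a strong chitin amide peak and no amine above the noise.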